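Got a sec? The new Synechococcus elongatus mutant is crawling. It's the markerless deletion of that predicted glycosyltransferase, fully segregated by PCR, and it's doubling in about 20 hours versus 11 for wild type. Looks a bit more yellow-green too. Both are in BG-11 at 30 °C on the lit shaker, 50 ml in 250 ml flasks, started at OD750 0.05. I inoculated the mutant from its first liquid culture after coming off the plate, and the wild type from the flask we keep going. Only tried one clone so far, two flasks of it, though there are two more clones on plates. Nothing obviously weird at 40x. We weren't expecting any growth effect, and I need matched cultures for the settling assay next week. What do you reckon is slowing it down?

My first suspect is the inoculum. You're comparing cells recently off a plate with a wild type adapted to liquid, and a stressed or stationary starter can give both slow growth and a yellowish colour. At OD750 0.05 there's also little self-shading, so those cells bleach more easily. I wouldn't call it a phenotype yet.

Today, start all three clones and wild type from plates, ideally of similar age and using the mutant's actual parent, since a continuously passaged flask can drift. Also dilute your current mutant and wild-type cultures to about 0.1 in the same batch of BG-11. Keep the light modest, around 30 to 50 µmol photons per square metre per second, match the closures and rotate flask positions. Aim for two passages in exponential phase, and calculate doubling times from several points after any lag. If the mutant catches up and greens, it was culture history or light stress, and returning it to your usual light will separate those.

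If only this clone stays slow, suspect a secondary mutation and use the other two. If all three do, it's probably the deletion, which is plausible because glycosyltransferase loss can disturb the envelope. Put the gene back at a neutral site to distinguish that from an effect on a neighbour. A whole-cell spectrum normalised at 750 nm is a handy way to follow recovery, as a low 625 nm peak relative to 680 nm indicates phycocyanin loss, a common stress response.

Mix well immediately before each reading, and look for a film on the glass. A mutant that settles or sticks can seem to grow slowly, so cross-check with cell counts if you see either.

For next week's assay, harvest everything at the same exponential OD, around 0.4 to 0.5. If the difference persists, going from 0.05 to 0.4 takes about 60 hours for the mutant and 33 for wild type, so start the mutant roughly 27 hours earlier.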